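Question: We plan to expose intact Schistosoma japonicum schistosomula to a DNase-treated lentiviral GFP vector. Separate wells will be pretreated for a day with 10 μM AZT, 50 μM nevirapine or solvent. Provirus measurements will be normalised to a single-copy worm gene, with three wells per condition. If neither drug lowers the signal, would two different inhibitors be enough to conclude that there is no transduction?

Best answer: Uneven DNA recovery is the usual concern with tiny larvae, but your reference gene accounts for that.

Your two tests do, however, share an assumption, which is that a compound added outside an animal becomes effective inside it. Body surfaces and export pumps can keep quite unrelated molecules from their targets. Two negative results may therefore agree for a reason unconnected with the process being tested.

Both of your drugs have to reach reverse transcriptase within a larva. Should neither manage it, you would call a successful transduction a failure, and feel doubly sure.

Intact S. mansoni schistosomula give roughly equal treated and untreated signals at these doses, even where sequencing supports integration. Failure to activate AZT can't be the whole explanation, since nevirapine needs no activation. Poor delivery is plausible but unproven, and the evidence is thin, so treat the same behaviour in your species as something to test.

Keep the drug wells for that purpose, and decide transduction separately. Give another group an equal dose of vector inactivated for two hours at 65°C. At 24–48 hours, its early and late vector cDNA should be close to background, well below the active group's. Because intact particles can also carry DNA in, sequence vector–genome junctions too. Accept reads with the vector end and at least 30 unique host bases at mapping quality 30, and report which join precisely at the long terminal repeat's final CA. Suspect carryover or unintegrated DNA if the signal survives heating or lacks junctions. If it passes both tests, it supports transduction despite both drugs.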